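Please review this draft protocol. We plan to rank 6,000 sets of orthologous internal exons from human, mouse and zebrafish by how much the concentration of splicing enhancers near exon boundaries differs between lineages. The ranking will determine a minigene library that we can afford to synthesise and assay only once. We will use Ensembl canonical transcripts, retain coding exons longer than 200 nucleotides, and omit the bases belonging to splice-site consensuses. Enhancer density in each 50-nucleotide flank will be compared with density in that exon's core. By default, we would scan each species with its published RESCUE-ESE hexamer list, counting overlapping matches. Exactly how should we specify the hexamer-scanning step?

We want a high rank to mean that the exon changed between lineages, so we should first ask what else could move it. Overlapping matches make counts clumpy, but they do so under the same rule in every species. Splice-site consensuses are already removed, and the length cutoff leaves roughly 100 nucleotides of core even in the shortest exons. None of this calls for a redesign.

The lists are more troubling. RESCUE-ESE selects hexamers enriched in exons over introns, and in exons with weak over strong splice sites. Each list therefore reflects its own genome's composition, the available annotation and a significance cutoff. That works for finding candidate enhancers within a species, but a hexamer can miss one list and make another without any difference in activity. If we scanned an identical exon with all three lists, we could get three different profiles.

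Would comparing flank with core cancel this? It would roughly cancel a uniform difference in hit rate. However, list-specific hexamers fall unevenly within any one exon, so they shift its flank and core by different amounts. Picking the extremes of 6,000 would favour exactly those accidents, and we could spend our only library on them.

A common list might miss truly lineage-specific enhancers. But SR proteins and their binding preferences are broadly conserved across vertebrates, and list membership alone could not establish such specificity anyway. Using the hexamers shared by all three lists sacrifices some counts while ensuring that identical sequences score identically.

So we should replace the default, which carries a real risk of ranking differences between lists. We specify one fixed set, the intersection of the three published lists, for every species. We scan the sense strand in one-nucleotide steps, count overlapping matches lying wholly within a flank or core, and divide by the number of eligible start positions. We then compare flank-minus-core density between lineages. Before synthesis, we rescan all three species with the human list alone and favour exons that rank highly both ways, since the smaller shared set could let one or two matches decide a rank.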